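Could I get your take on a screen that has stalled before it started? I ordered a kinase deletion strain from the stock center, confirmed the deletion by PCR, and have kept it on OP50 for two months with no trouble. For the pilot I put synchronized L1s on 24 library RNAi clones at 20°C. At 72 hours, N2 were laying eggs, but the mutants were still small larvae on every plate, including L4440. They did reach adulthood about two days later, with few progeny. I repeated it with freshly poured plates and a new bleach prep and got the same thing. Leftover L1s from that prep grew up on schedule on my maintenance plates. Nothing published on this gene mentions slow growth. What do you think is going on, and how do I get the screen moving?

My best bet is that the strain grows poorly on HT115, the library host, since even L4440 causes the delay. A background mutation can be nearly silent on OP50 yet severe on HT115, and your PCR doesn't exclude one. Sensitivity to the plate additives comes second.

Split one L1 prep between OP50 and HT115(L4440) on plain NGM, plus HT115(L4440) on RNAi plates, with N2 alongside. If only the RNAi plates lag, drop any tetracycline, then test IPTG and ampicillin or carbenicillin separately. If both HT115 groups lag, it's the food. One candidate is a mutation in the copper importer chca-1, which rescue by 10 µM copper chloride would suggest but not prove.

Start outcrossing four to six times now. Compare several homozygous deletion lines, wild-type siblings and an independent allele on pure HT115, using bleached eggs because even 1% OP50 can mask the defect. If the delay separates from the deletion, screen with the cleaned strain. If it stays but an independent null grows normally, suspect linkage and screen with that null. If both alleles lag, it's probably the kinase, so move your clones into RNAi-competent OP50(xu363) from the CGC and confirm knockdown with unc-22.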